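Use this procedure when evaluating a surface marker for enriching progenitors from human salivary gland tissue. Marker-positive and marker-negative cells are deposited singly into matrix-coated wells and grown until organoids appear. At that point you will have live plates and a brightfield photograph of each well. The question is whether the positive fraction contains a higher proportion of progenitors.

A quick organoid tally could credit the marker with enriching progenitors when it only selects for bigger clones.

1. Harvest all wells individually, even seemingly vacant ones, because tiny clones escape photography.
2. Replate each in a colony assay supporting both fractions. Dilute only large clones, so that scarce colony-forming cells are retained.
3. Judge enrichment by colony-yielding wells divided by wells assayed. Compare this with the photographs, since the undercount needs measuring in this tissue.
4. List output per clone (colonies divided by fraction plated) separately, because productivity can differ at equal frequencies.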